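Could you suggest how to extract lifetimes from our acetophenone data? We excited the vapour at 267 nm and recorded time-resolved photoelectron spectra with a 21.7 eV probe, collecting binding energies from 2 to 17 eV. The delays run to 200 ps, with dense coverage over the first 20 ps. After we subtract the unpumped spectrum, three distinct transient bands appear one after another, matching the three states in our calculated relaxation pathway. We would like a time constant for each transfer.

Your 21.7 eV photon, together with that wide collection window, makes this a routine fit. Ionization tends to remove the excited electron and leave the hole where it was. With a probe only a few electronvolts above threshold, a state with a deep hole can therefore hold population unseen, because its matching cation state is out of reach. Your probe clears the relevant valence cation states by many electronvolts, and each predicted state has a band. You need no additional probe or experiment on that account.

Integrate each band over its own energy range. Fit the three traces to A → B → C, convolved with the measured instrument response, with shared rate constants and a common time zero. Allow C to decay only if its trace falls within your scan. Check that each decay matches the next rise and that the residuals have no structure, then shift the integration limits to test for band overlap.

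Report the two transfer times with their uncertainties, giving an upper limit for any that the instrument cannot resolve.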